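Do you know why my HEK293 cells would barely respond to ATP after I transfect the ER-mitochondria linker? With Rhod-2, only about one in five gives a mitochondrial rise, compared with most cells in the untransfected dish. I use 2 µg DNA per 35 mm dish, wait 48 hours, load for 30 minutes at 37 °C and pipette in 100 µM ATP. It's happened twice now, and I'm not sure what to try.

Most likely you're expressing too much linker for too long. Excessive ER-mitochondria tethering can overload and depolarise mitochondria, reducing both Rhod-2 loading and calcium uptake. I'd try these in order:

1. Use 0.25, 0.5 and 1 µg of linker, topped up with empty vector, and image at 18 to 24 hours. Include a fluorescent-protein-only dish, since transfection itself can blunt responses.

2. Check the linker's tag. Many carry RFP, which overlaps with Rhod-2 and can hide the rise. If yours does, switch to a green sensor such as mito-GCaMP or CEPIA2mt.

3. Test ATP with Fluo-4, or Fura-2 if your tag is green. A weak cytosolic rise points to receptors or ER stores, so try 100 µM carbachol, which should still work if only ATP signalling is affected. A normal rise points to the mitochondria or Rhod-2.

4. Stain a sister dish with 20 nM TMRM, tag permitting. Dim mitochondria support depolarisation. If they look normal, load Rhod-2 at room temperature and allow 30 minutes after washing. Bright resting Rhod-2 may mean that it's already near saturation.

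Wash gently and rest the dish for ten minutes before recording, because shear releases ATP and desensitises the receptors. If even low expression suppresses the response, use a rapamycin-inducible linker to form contacts just before imaging.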